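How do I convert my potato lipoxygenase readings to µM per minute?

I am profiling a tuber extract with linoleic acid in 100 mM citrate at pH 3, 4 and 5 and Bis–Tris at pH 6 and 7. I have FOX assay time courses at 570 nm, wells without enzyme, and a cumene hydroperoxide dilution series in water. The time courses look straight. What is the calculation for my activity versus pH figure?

Best answer: You need five new dilution series before you calculate anything, one in each buffer at each pH. Use the bottles that supplied your reactions, keep them at 100 mM, and give every series a blank.

FOX color depends on what the sample was dissolved in, however overwhelming the acid looks on paper. In citrate, expect perhaps a quarter more signal at pH 5 than at pH 3 for the same peroxide. Your water curve would count that as activity, and the time courses would still look straight. There is little evidence on the exact size, so don't borrow correction factors.

Run standards and fresh samples together, adding 150 µL of fresh reagent to 30 µL of each. Read after 15 minutes at room temperature and fit each linear range. Then use µM = (sample A570 − no-enzyme A570) / slope for that buffer and pH. The initial gradient against time is your rate.

Report cumene equivalents unless you also calibrate with linoleic hydroperoxide, and verify that a known concentration comes back correctly in all five buffers.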